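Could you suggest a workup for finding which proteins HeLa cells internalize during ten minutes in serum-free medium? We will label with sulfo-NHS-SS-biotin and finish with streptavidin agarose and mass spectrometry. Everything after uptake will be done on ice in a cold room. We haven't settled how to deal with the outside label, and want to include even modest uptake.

Cargo recycling out during handling would be most people's fear, but working on ice prevents that. Consider the proportions instead: you are seeking a trace after discarding the bulk, and a slight inefficiency in discarding can be as large as the trace.

With 3% uptake and 2% of surface biotin surviving, nearly 40% of a protein's signal comes from outside. Your modest hits could be largely surface protein misread as endocytosed.

Use three rounds of fresh 300 mM MesNa at pH 8.6, then quench with 5 mg/mL iodoacetamide. Some labs get residuals below 0.1% and others near 2%, so determine yours on never-warmed, stripped cells, alongside uptake. Should it matter, give the intact cells 25–50 µg/mL free streptavidin for 30 minutes, followed by five washes before lysis. Adjust the dose until the control resembles unlabeled cells without dimming the internal pool. Analyze an identically treated never-warmed sample too, and remove its contribution from each peptide before calling hits.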